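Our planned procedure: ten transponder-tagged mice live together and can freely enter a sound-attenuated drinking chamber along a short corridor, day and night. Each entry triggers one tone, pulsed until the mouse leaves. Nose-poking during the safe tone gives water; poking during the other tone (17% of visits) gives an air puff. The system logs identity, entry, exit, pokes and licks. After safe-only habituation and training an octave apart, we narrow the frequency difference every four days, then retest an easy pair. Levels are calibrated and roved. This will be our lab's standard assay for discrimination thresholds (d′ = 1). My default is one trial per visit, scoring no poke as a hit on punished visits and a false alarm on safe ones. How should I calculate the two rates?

Your default works if staying away from the port reflects a judgement about the tone. Then, as the frequencies converge, hits and false alarms approach each other, and d′ = 1 marks the limit of discrimination. What else could bring those rates together?

Roving deals with loudness cues, and the easy retest should expose loss of the rule. The puff comes after the first poke, so it can't inform that visit's score. Having only 17% punished visits should mainly shift willingness to poke, which d′ is designed to accommodate.

But these mice live here, and entering doesn't necessarily mean wanting water. A mouse that wanders in and out scores a hit or a false alarm whatever it heard. That happens equally with both tones, so does it cancel? Take a mouse with 69% hits and 31% false alarms when it wants a drink, giving d′ of about 1. If 30% of its visits are just exploration, you record about 78% and 52%, giving d′ of about 0.74. So it doesn't cancel, and a more exploratory mouse would appear to have poorer hearing. For a standard threshold assay, that matters.

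Could we drop the short visits? No, because leaving quickly is also what a mouse does on recognising the punished tone. Requiring a poke or lick would likewise select on the answer. We need an estimate from when there was nothing to avoid, and your safe-only habituation provides one. It may not hold once puffs begin, but safe visits with the easy pair let you check that.

So keep one trial per visit, and take each mouse's no-poke fraction in late habituation as g. At each frequency difference, calculate your raw rates H and F, then use (H − g)/(1 − g) and (F − g)/(1 − g) for d′. Fit these from the counts, so that sampling noise can't produce impossible rates. Check g against safe visits in easy training and the retest, and where it shifts appreciably, report that mouse's threshold as a range across those baselines.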